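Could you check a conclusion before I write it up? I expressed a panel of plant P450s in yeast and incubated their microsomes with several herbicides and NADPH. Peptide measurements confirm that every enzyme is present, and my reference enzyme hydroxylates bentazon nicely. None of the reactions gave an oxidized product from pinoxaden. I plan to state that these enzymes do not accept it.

Your reference ran on bentazon, so nothing shows that this assay detects pinoxaden oxidation. Confirmed expression doesn't show it either. Microsomes can miss pinoxaden and clodinafop turnover that intact yeast reveals.

Before claiming inactivity, feed pinoxaden to induced cultures and empty-vector yeast for 24 hours, then compare supernatants by LC–MS, watching for small product peaks. Validate both formats with a known pinoxaden oxidizer, or label the negatives provisional.

Don't move every herbicide into cells, though. Nicosulfuron can fail the opposite way, so begin that one with microsomes and NADPH.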